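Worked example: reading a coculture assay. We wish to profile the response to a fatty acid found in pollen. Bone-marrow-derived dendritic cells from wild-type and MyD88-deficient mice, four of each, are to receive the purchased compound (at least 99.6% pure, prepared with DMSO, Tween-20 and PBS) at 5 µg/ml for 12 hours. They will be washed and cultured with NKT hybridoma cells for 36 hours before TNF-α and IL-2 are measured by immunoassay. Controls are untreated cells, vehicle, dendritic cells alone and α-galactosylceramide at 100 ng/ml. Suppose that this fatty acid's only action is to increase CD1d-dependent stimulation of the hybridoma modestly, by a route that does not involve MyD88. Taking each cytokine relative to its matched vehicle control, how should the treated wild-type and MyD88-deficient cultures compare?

If this experiment misled despite good controls, the natural suspect would be something in the fatty acid stock but absent from the vehicle, especially endotoxin. Chemical purity does not exclude it, since 0.4% of the dose is 20 ng/ml and much less can activate dendritic cells. However, that is an extreme ceiling. Impurities in a highly purified fatty acid are usually related lipids, and contamination from shared diluents would also affect the vehicle. Active endotoxin would also tend to reveal itself as TNF-α from treated dendritic cells alone, much reduced without MyD88. It is therefore unlikely both to matter and to go unnoticed, and it falls outside the supposed single action.

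The genotypes could also differ at baseline, particularly in TNF-α, which both cell types can produce. Matched vehicle normalisation handles most of this, although a different dendritic cell background could shift the TNF-α ratio somewhat. IL-2 reports hybridoma stimulation more directly.

The treated wild-type and MyD88-deficient cultures should therefore show similar, modest increases over their own vehicle controls. This should be clearest for IL-2, with any accompanying TNF-α rise also preserved in the knockout. Absolute concentrations need not match.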